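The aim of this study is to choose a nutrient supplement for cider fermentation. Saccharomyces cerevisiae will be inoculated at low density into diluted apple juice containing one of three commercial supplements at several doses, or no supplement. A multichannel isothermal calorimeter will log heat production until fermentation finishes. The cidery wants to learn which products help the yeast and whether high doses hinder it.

The primary outcomes will be maximal rate and apparent nutrient affinity in each phase. Early exponential rate will be secondary, because it misses later responses and can mask opposing changes in those outcomes.

Heat flow P will be plotted against heat H accumulated since inoculation. Successive phases, identified from peaks and shoulders, will each be fitted to P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 denotes maximal rate, H0 exhaustion heat and Hf half-saturation.

Corresponding phases will be compared through x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Both equal 0.5 in unsupplemented juice. Higher y will count as stimulation, lower y as inhibition, and lower x as reduced apparent affinity. A change in x alone will count as compensation.

Transitions, late tails and phases peaking near or below H0/2 will be excluded. Residual standard deviations should stay below about 1.5% of peak power. Because yeast can ferment without growing, parallel biomass measurements will test whether heat tracks growth in each fitted phase.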